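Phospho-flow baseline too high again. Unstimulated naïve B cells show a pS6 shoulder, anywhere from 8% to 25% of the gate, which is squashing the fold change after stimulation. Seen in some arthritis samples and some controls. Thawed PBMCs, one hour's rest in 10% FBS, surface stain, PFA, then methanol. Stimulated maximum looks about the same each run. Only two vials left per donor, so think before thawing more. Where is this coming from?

My best bet is the surface stain before fixation. If your naïve gate uses anti-IgD or anti-IgM, you are crosslinking the BCR on live cells, and small differences in time and temperature could give that variable shoulder.

1. To stop activation during staining, fix immediately after stimulation with 1.5 to 2% PFA for 10 minutes. Stain afterwards, checking that your clones recognise fixed cells. Add PE, APC and their tandems only after methanol.
2. Fresh serum and recovery from thawing can both raise mTORC1 activity. Try resting for two hours in 0.5 to 1% FBS, then stimulate without spinning or changing medium.
3. Some donors may have activated cells within the naïve gate. Check whether the shoulder is larger by scatter or CD21 low, and gate it separately if so.

Keep the study vials frozen for now. Check existing files for whether the shoulder follows run date or staining order, then use spare healthy PBMCs to compare staining before and after fixation under both resting conditions. Include a live stain omitting anti-immunoglobulin, a stimulated control, and a tube given 100 nM rapamycin during the rest to define the floor. If omitting anti-immunoglobulin removes the shoulder, you have your answer.

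If it persists, report percentage pS6 positive for baseline and stimulated cells separately, since fold change magnifies baseline noise.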